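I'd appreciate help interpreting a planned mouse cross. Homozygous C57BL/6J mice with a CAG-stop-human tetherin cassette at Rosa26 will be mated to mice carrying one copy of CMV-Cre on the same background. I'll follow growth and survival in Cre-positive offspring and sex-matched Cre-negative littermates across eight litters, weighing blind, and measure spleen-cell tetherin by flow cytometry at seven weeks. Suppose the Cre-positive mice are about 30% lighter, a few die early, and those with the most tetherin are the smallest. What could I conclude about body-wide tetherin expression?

Every pup inherits one copy of the Rosa26 cassette, so littermates share the insertion, background and maternal environment. They differ in tetherin activation and in carrying Cre. Cre can damage DNA at cryptic recognition sites, which makes it a fair alternative explanation. However, it would have to cause a 30% weight deficit and some deaths by itself, and the widely used CMV-Cre line is ordinarily healthy and fertile with one copy. An effect that large is unlikely and would be evident in the parental colony. Weights from Cre carriers lacking the cassette would confirm this cheaply.

The relationship with expression needs a little care. The common CMV-Cre transgene is X-linked, and recombination can be mosaic, especially in females. If the males with the most complete activation were compared with mosaic females, sex could distort the correlation, so it should be assessed within each sex. With that line, Cre should also come from the mother, since a carrier father would produce only positive daughters and negative sons. The planned sex-matched comparison otherwise handles this. Spleen measurements at seven weeks are a proxy for other tissues and omit the early deaths, which would more likely weaken the relationship than create it.

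The reasonable conclusion is that constitutive, body-wide expression of human tetherin from this cassette impairs growth, with greater or more widespread expression associated with a larger deficit. It probably also reduces early survival, although a few deaths support that less firmly than the weight data support stunting. The result would not identify the responsible tissue or mechanism, or show that mouse tetherin is harmful at its normal levels, but it would show that sustained expression of this transgene carries a substantial cost.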